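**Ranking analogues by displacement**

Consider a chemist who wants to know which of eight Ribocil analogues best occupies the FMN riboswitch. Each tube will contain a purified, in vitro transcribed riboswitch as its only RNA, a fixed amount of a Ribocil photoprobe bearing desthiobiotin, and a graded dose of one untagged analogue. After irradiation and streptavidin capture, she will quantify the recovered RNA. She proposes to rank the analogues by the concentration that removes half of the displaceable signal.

The tubes contain just one RNA species, and that settles whether this probe is suitable.

In a mixture such as total E. coli RNA, a Ribocil probe with preinstalled desthiobiotin can capture substantial unrelated RNA while its target still responds normally to competitor. Competition then says little about selectivity. Anyone searching that mixture for targets should crosslink an alkyne probe, attach the tag afterwards and sequence against a matched ligand-free probe.

Here there are no unrelated transcripts to capture and no targets to discover. The question concerns displacement from a known site, which is exactly what competition measures. Free ligand reduces target recovery about equally for pretagged and alkyne probes. Any capture of the riboswitch that the competitor cannot displace, whatever its cause, forms the lower plateau of the curve and is excluded from the displaceable signal.

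The chemist should therefore proceed with the probe she has. She holds RNA, probe and irradiation constant, fits each titration between its upper and lower plateaus, and ranks the analogues by their midpoints.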